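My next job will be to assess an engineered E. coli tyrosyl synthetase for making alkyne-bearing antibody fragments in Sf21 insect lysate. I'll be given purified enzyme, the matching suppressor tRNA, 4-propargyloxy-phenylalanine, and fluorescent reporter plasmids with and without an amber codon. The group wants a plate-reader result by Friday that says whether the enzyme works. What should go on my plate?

Normally I'd compare wells with and without analogue, but both contain the enzyme, so that never tests whether it is needed. A cell lysate can support analogue-dependent readthrough with a suppressor tRNA and no added synthetase. I don't know whether this lysate and analogue will, which is my reason to look.

I therefore need a reaction missing only the enzyme, H, alongside the complete one, C. I'll also run the no-analogue wells and the amber-free reporter, R, and take a template-free blank off everything.

If H stays at the blank, I can trust the familiar comparison. If it glows, the enzyme earns only (C − H)/R, and I'll need to see that gain again in independent reactions.

What if C and H come out level? I'd call the activity unproven and titrate enzyme from zero. If both were crowding R, I'd first try cutting the analogue or tRNA to leave room for a difference.

On Friday, I'll say that the enzyme works only if adding it repeatedly raises the signal above H.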